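An organoid biologist would naturally assume that one medium makes a fair test of newborn against adult mouse pituitary cells. Yet the rich adult recipe suppresses the newborn cells, possibly because they make several of its factors themselves, and their large advantage disappears.

Likewise, an acid treatment that frees lipid A from the surface molecules of several bacterial strains can leave another strain's largely uncut, perhaps because its sugars differ. In both cases, a low yield reflects how poorly the procedure fits the newcomer.

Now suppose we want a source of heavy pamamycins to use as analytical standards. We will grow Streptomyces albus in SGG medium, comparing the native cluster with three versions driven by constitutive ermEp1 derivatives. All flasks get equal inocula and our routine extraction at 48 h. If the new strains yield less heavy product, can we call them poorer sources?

Again, newcomers face a procedure fitted to something else. Our parent corresponds to the adult cells or the easily cleaved strains, and our harvest time to the medium or the acid treatment. The parent has peaked by 48 h, while the others may have far to go, so we could discard our best source.

You couldn't guess the direction from the word "constitutive". These promoters can move the start of production from around 12 h to 24 h and extend it by days, probably because transcription comes later. So measure each congener in triplicate every 12 h, for at least 96 h and until it levels off. Use reporters to distinguish timing from strength, and compare promoter pairs for balance, since strengthening both can raise a heavy congener while lowering the total.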